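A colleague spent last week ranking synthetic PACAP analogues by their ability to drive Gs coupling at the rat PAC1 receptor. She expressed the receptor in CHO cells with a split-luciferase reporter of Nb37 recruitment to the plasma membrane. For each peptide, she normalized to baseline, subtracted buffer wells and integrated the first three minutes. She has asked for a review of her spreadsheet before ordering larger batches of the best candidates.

Rerun the panel after 30 minutes at 37°C in 1 µM YM-254890, with the compound left in the wells for the whole measurement. This shuts down Gq/11, which PAC1 activates in addition to Gs. Nb37 can report activity from either family, so an analogue that favors Gq/11 could pass for an excellent Gs agonist. Her short integration increases the risk, as the Gq/11 contribution at the surface tends to come early and fade. Buffer wells cannot correct for something the peptide itself triggers.

She should prepare a matched DMSO arm from the same suspension and give each arm its own buffer wells. After five minutes of baseline, she should follow each peptide for half an hour and normalize as before. The ranking should come from the inhibited arm, once she has inspected the complete traces. Subtracting that arm from the DMSO arm estimates the Gq/11 contribution, although crosstalk may make this inexact.

The supporting evidence is limited to other receptors in HEK293 cells. Her paired traces will show whether it carries over.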